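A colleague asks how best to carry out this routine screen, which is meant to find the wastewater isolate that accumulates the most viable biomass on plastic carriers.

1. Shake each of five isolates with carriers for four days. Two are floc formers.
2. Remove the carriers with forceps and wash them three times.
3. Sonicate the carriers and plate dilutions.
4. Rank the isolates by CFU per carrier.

Step 2 needs checking, because it may discard biomass that you want to count. On Arabidopsis roots, aggregating Bacillus thuringiensis derivatives can shed most of a thick biofilm during transfer and washing. Your organisms and surface differ, so run a pilot with one floc former and one other isolate.

Photograph the carriers while submerged and again after a gentle, standardized rinse in fresh medium. Save that fluid, adding any flocs that fall during lifting. Disperse and plate the carrier and rinse samples separately, and use a microscope to confirm that no clumps or chains remain. Also plate the culture liquid, so that you can calculate:

Shed CFU = total rinse CFU − (culture CFU/ml × milliliters carried over).

Share lost = shed CFU ÷ (carrier CFU + shed CFU).

If cells disperse fully and the shares are small or similar, rank on rinsed carriers. If the floc former loses far more and adding it back reorders the isolates, try carrier plus shed CFU as the ranking measure for the whole screen.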